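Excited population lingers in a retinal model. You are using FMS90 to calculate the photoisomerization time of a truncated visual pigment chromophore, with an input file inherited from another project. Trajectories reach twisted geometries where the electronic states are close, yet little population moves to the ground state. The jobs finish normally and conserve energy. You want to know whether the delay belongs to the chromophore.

A possible cause is that spawns are being attempted and refused, which conservation checks cannot detect. Look up omax in the inherited file. Every child has to satisfy two conditions:

- At the spawning point, |S(parent, child)| must be greater than omax.
- Back at the time of entry into spawning mode, |S(child, existing)| must be less than omax.

A setting around 0.9 makes the former hard to meet, while one around 0.1 obstructs the latter. Simply turning the number up trades one restriction for the other.

To fix this, reset omax to 0.5 and repeat the original initial conditions. Regard a delay seen only at an extreme value as a probable artifact. Confirm with 0.4 and 0.6, because support for this interval is narrow. Where those runs disagree, compare the numbers of successful spawns and the reasons for refusal.

If spawning is never attempted, examine csthresh, often the more influential setting. Lower it to the foot of the coupling peaks seen in low-threshold pilots. Also bring poptospawn to 0.01 or below, since values above roughly 0.1 can strand population.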